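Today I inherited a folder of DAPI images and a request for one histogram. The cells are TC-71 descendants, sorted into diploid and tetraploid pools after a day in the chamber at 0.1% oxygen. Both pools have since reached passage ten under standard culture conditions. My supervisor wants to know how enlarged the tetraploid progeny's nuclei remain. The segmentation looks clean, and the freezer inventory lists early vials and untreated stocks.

I cannot assume the diploid pool stayed normal. After severe hypoxia, sorted diploids can gradually acquire nuclei as large as their tetraploid siblings', whereas never-hypoxic diploids hold steady. Dividing by that pool could hide the enlargement.

I will sort diploids from untreated stock, grow them to passage ten, and plot every fraction as log2(area / untreated diploid median). I will also recheck each fraction's ploidy at that passage. Support for this drift comes from a single line, so I will measure the early vials to see whether ours moved.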